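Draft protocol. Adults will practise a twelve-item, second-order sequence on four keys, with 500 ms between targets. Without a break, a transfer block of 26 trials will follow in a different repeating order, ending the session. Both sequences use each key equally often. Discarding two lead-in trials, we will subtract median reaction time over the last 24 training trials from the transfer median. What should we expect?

Comments. One might fear that the new order favours slower fingers, but key frequencies are matched. The design also resembles those that average a brief disturbance with a long stretch of accommodation, which pulls an effect towards zero. In long transfer blocks, people begin adapting within two or three cycles, and then need to readjust in the return block, probably reducing the score from both directions.

That requires later transfer cycles, or a baseline taken after the switch. This protocol has neither. Its 24 scored trials make just two cycles, so the whole block already measures the initial cost. Expect slower responses if training has established the sequence.

1. Run the session as drafted.
2. Take each participant's median correct reaction time for the two stated periods.
3. Subtract training from transfer, and report the group's cost with its confidence interval.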